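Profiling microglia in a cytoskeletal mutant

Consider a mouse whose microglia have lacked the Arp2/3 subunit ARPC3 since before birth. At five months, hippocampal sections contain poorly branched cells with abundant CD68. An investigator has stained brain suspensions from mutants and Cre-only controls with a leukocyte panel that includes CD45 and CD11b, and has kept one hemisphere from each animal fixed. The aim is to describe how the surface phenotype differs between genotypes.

Display the full range of CD11b within the CD45-low band before drawing any microglial gate. Reach this view by selecting live, single CD45-positive events negative for CD3, CD19, Ly6C and Ly6G, and locate background with a fluorescence-minus-one control.

Experience with inflammation suggests that reactive cells should brighten for both markers. Following developmental Arp2/3 loss, however, they can keep low CD45 while dividing into a CD11b-high population and a much dimmer one absent from controls. A conventional gate then describes only the less altered cells. P2RY12 and TMEM119 may also decline and should not be required.

Where two populations are visible, gate them separately. Calculate low/(low + high) for every animal, and give both markers' intensities within each gate, since a CD45-low classification can conceal a modest rise.

The pattern has not been widely tested, so confirm it in the fixed hemisphere. Score CD11b among IBA1-positive cells once IBA1 has been checked against nuclear PU.1 in both genotypes. If IBA1 fails, use parenchymal PU.1-positive cells. Most cells may lack detectable CD11b in sections, but the cytometric proportion can differ because the assays differ in sensitivity.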